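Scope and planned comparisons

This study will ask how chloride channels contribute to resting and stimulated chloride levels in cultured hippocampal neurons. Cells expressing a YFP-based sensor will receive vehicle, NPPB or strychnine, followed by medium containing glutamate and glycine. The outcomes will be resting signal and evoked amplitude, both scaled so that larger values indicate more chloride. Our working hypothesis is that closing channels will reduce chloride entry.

Increases under either blocker will be retained as potentially real chloride. In this preparation, NPPB elevates resting signal while reducing responses, and strychnine enlarges responses to such medium. Excluding increases as artifacts would therefore bias the analysis toward our hypothesis.

Resting change will be the settled signal in blocker alone minus the mean of at least 4 minutes in matched vehicle. Evoked amplitude will be measured from that settled level and interpreted alongside current-clamp recordings.

Any treatment producing an increase will be repeated with gluconate substituted to leave 8 mM external chloride. NPPB's rise disappears under this condition, although the support is a handful of cells lacking pH measurements. Increases that persist will be examined for acidification and optical interference. Loss of an increase cannot distinguish voltage-driven entry from impaired extrusion, so attribution to depolarization will require imaging under gramicidin voltage clamp.

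For each drug, we will present the change in both baths and classify an increase that is lost in low chloride as a probable gain in intracellular chloride.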